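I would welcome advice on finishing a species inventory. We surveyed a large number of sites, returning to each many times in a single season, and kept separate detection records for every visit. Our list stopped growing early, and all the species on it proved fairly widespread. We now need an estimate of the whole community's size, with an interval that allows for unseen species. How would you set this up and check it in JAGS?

Most people would fit a data-augmented occupancy model and keep extending the run until R-hat for richness came down. With your inventory, that wait could be fruitless. Under the recommended Beta(0.001, 1) inclusion prior, having almost no species left to find can make the inclusion indicators extremely sluggish, sending R-hat above 1.5 or even to infinity. Scantier inventories seldom stall this way, though they pay with wide, often overstated estimates.

Keep that model and prior, and begin by confirming your coverage. Use a preliminary fit to average [1 − ψ(1 − (1 − p)^J)]^S across the community, where ψ is occupancy, p is detection per visit, J counts visits and S counts sites. A result near zero means little was missed and sticking should be anticipated.

Next, give each chain a different number of unseen species switched on initially, since chains that all sit at your observed count can mimic a precise answer. Check the community means and variances apart from richness, then examine each chain's richness trace. If they remain stuck, state that wherever you quote the interval.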